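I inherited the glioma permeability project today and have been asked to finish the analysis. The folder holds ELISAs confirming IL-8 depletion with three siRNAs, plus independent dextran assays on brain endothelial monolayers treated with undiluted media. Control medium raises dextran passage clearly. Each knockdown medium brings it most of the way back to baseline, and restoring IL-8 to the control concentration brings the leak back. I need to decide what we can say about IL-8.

I would worry about medium strength if good depletion had left the leak nearly unchanged, because surplus ligand can hold a response at its maximum. Here the undiluted knockdown media already lose most of their activity, so saturation is not hiding the effect and I need no dilution series to reveal it.

I will analyse the existing comparisons, treating each independent medium preparation as a replicate. With agreement across siRNAs and a successful rescue, I can write that IL-8 contributes substantially to the leak caused by full-strength medium in this model.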